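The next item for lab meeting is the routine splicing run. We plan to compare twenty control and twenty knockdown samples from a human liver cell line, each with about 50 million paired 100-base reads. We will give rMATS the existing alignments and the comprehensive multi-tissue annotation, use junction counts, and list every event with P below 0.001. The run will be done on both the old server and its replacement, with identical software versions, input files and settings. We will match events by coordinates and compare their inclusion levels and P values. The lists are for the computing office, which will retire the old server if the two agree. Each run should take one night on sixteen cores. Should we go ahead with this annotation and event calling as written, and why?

The decision resting on this run is whether the new server reproduces the old one, so each possible objection matters only if it could create a false difference or hide a real one.

A comprehensive multi-tissue annotation includes many events that are barely expressed in liver cells, and an unadjusted P below 0.001 will admit some false positives. Both would matter in a biological claim about the knockdown. Here, however, the same reads and settings go to both machines, so weakly supported events and false positives should appear on both. Using only junction counts likewise affects the two runs equally.

Agreement could be uninformative if the lists were nearly empty. With twenty samples per group, deep sequencing and a broad annotation, that is unlikely. Comparing inclusion levels and P values also tests both the counting and the statistical stages, which is more demanding than comparing list lengths.

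The servers could appear to disagree because multithreading changes row order or event numbering, but matching by coordinates removes that problem. Reusing the alignments excludes variation from the aligner. Different processors might alter the last digits of a P value and occasionally move an event across the cutoff, but the planned numerical comparison would show this for what it is. Finally, at one night per run, trimming the annotation would save little and would make the test less like the routine workload.

The run should go ahead as written, because it puts the same realistic task to both machines and compares the relevant outputs. The same events and inclusion levels are expected with high confidence, with P values that are identical or differ only negligibly.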